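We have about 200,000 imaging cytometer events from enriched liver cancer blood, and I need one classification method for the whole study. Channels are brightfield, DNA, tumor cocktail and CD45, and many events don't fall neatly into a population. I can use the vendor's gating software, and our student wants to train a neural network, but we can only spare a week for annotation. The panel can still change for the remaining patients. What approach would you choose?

I would use fixed gates followed by blinded image review. A week of annotation is unlikely to give a network enough trustworthy tumor examples.

1. Gate generously on focused, nucleated, cocktail-positive events, setting thresholds with healthy, cirrhotic and spiked blood.
2. Have two reviewers label candidates as tumor, leukocyte, bare nucleus, debris or uncertain, and check about 2,000 rejected events for misses.
3. Add CD66b and CD16 in a spare channel, since CD45-dim granulocytes often cause ambiguity. Add concanavalin A for bare nuclei, which can be the largest background class after size sorting and leukocyte depletion. Score them as lectin-positive and antibody-negative, confirming absent cytoplasm in brightfield. If channels allow, add glycophorin A for erythroblasts and CD41 for megakaryocytes. Keep existing channels unchanged and classify everyone on those, using the new markers to estimate misclassification.
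4. Lock the rules before viewing outcomes, and report counts with and without uncertain events.

If there are too many candidates to review, have your student rank them with a random forest on exported features, validated on held-out patients.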